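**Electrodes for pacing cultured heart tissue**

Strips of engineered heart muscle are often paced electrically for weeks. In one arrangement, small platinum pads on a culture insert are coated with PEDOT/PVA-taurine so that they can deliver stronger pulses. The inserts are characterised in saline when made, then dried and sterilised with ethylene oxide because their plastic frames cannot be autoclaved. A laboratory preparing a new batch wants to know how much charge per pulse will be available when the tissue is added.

The available charge should be measured on inserts that have been sterilised and rehydrated. Drying followed by ethylene oxide is likely to leave this coating with a lower charge injection limit, although it should still comfortably outperform bare platinum. Charge storage capacity may show no early change, so pulse testing is indispensable.

1. Reserve several inserts and immerse them in buffered saline for 24 hours. Measure their impedance and storage capacity.
2. Drive each pad with charge-balanced biphasic pulses, holding the phase width at the value planned for pacing. On the voltage trace, identify the abrupt access step at pulse onset and subtract it from the voltage at the end of the cathodic phase.
3. Increase the amplitude until this polarisation is −0.6 V relative to Ag/AgCl. Current multiplied by phase width gives the charge per phase, and dividing by the pad's geometric area gives the injection limit.
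4. Put the test inserts through the real drying, sterilisation and aeration routine. Give a few others the drying alone.
5. Rehydrate both groups completely and repeat every measurement under identical conditions.
6. Average the pads on each insert and express its final limit as a fraction of its initial one. Set the batch rating and tolerances from the sterilised group's final readings. This choice matters most, because a rating based on fresh coatings can allow excessive polarisation.
7. Look for lifting or missing coating, which sound electrical readings do not rule out. Judge any later handling damage against the sterilised values.
8. Measure polarisation again with the tissue in place, since a saline rating does not guarantee safe pacing in culture.

The expectation of a loss rests on little evidence, and neither its mechanism nor a general correction is established. The paired readings reveal its size for these inserts, while the dried controls show how much occurs without the gas. A different coating or sterilant needs its own paired measurements.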